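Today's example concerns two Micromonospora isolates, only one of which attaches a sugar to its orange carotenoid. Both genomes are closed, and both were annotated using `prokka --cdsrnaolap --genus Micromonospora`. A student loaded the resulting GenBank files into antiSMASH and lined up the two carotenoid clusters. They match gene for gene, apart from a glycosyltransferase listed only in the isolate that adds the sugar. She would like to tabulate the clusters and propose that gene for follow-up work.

Gene lists like these are made in two stages. Prokka predicts the features, RNAs first, and antiSMASH then looks for clusters among the genes it has been handed. Under default settings, Prokka throws away coding sequences that overlap an RNA, so a questionable tRNA on either strand can make a conserved enzyme seem to be missing. In that situation, you would give antiSMASH the bare assembly and let it call the genes.

Now look at her command. It includes `--cdsrnaolap`, which allows those overlaps, and she used it for both isolates. The filter removed nothing, so she can work from the results she already has.

She should pair the genes by protein similarity and order and write up her table. As with any claimed absence, she should search the second genome with tblastn, using the glycosyltransferase as the query, and look between its expected neighbours. If neither the gene nor a remnant turns up, she scores it absent. It is then a sensible candidate for the chemical difference, which a complementation experiment could test.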